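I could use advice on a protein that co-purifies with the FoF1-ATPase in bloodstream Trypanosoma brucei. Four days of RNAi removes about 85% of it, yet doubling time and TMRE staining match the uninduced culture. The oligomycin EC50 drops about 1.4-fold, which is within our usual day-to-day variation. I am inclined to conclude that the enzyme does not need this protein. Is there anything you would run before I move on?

Run a carboxyatractyloside dose response first. Spare ATPase capacity can preserve growth and TMRE, and even strong depletion may shift oligomycin sensitivity only about twofold. Blocking the ADP/ATP carrier that feeds the enzyme can widen that to tenfold or more. Plate induced and uninduced cells together over ten threefold-spaced doses reaching the millimolar range, read resazurin, and compare EC50(uninduced)/EC50(induced) with parental scatter. Evidence is limited, so include a known subunit knockdown. Confirm any shift with blue native and carrier immunoblots, because a carrier defect could also cause it.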